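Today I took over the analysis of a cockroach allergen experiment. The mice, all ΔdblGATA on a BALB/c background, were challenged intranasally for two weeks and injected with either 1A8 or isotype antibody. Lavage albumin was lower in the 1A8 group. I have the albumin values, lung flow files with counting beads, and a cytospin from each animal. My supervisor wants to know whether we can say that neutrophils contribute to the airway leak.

The natural first move is to confirm that neutrophils were depleted, compare albumin between groups and attribute the difference to them. Is there any reason to do otherwise?

That reasoning can fail in allergen-challenged lungs when they contain many eosinophils. Those cells can express Ly6G and decline under 1A8, so an apparent neutrophil effect may belong to them. A fall in their numbers would call for a comparison with something like anti-CCR3. But these are ΔdblGATA mice, which lack eosinophils. Neither group had that population to lose, and an eosinophil depletion arm would answer nothing. The ordinary analysis is the right one.

1. I'll identify neutrophils among live CD45-positive singlets as CD11b-positive, Siglec-F-negative, Ly6C-intermediate cells with suitable scatter. I won't rely on Ly6G, since surviving cells coated with injected antibody can look negative.

2. I'll convert events to cells per lung using the beads, then work out percent depletion as 100 × (1 − mean 1A8 count / mean isotype count). Frequencies would be distorted by the shrinking total.

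3. I'll read the cytospins with the labels covered, to confirm that cells with neutrophil morphology have become scarce in the airways.

4. I'll check that lavage recovery was similar between groups, then compare albumin with each mouse as one observation. The figure will show individual animals, and I'll give the difference with its confidence interval.

5. I'll report the depletion achieved next to that estimate, because any remaining leak could reflect either surviving neutrophils or other mechanisms.

Provided the depletion and the albumin difference hold up, I'll tell my supervisor yes. We can write that neutrophils contribute to cockroach allergen-induced airway leak in ΔdblGATA mice, and I don't need to order more animals to say so.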